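A draft genome assembly is meant to turn short DNA reads into an inventory of a bacterium's genes. It can reach nearly full length while lacking many transfer RNA genes, which cluster in repeats too long for a read to span. More of the same reads will not restore them.

In bacteria with extreme GC content, assemblers that start from short reads can also drop whole gene clusters, possibly through biased library preparation or collapsed repeats. Coverage may be excellent throughout the remainder. Both inventories omit things that were there, and generous sampling gives false reassurance.

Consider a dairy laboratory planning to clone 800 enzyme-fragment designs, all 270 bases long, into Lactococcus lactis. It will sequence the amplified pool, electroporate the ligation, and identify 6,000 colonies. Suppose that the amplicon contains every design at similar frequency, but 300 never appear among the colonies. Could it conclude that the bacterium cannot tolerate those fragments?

That inference reads absence from the far side of a process that may recover its inputs unequally. Cloning stands where assembly stood, and colonies are the reads. A design depleted anywhere between ligation and plating would be missed, and a harmless fragment could be written off. The resemblance is one of pattern, and it identifies no mechanism.

Cloning can severely distort balanced pools of equal-length oligos. Unequal insertion, too few transformants and overgrowth by some clones are all candidates. The same is worth suspecting in Lactococcus, so the amplicon supplies only a best-case expectation, and the shortfall does not establish intolerance.

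The laboratory should scrape plates bearing far more than 6,000 colonies and sequence their plasmids with minimal amplification. If cloning depleted the 300, they should be scarce or absent there too. It should base its recovery forecast on those frequencies, counting undetected designs as zero. Another round of picking would barely touch depleted designs, so the better attempt is to remake them as a smaller pool and clone them afresh.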